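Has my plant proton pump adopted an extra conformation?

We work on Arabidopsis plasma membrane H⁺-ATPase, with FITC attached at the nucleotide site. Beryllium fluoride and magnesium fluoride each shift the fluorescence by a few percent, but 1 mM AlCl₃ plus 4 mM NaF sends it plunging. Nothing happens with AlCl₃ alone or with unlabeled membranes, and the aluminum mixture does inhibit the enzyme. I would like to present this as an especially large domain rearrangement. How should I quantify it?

Best answer: I would take that trace out of the comparison. Your aluminum recipe can cause heavy, apparently nonspecific FITC quenching, enough to bury a real signal. AlCl₃ alone lacks the fluoride complex and unlabeled membranes lack the dye, so both can stay flat while this happens. Inhibition does not help, because the mixture can inhibit and quench at once.

Instead, use 5 mM MgCl₂ plus 5 mM phosphate to make a true E2P reference, confirming that your pump phosphorylates under those conditions. In separate cuvettes, run 1 mM BeSO₄ plus 4 mM NaF, and 5 mM MgCl₂ plus 10 mM NaF. Let each level off, correct for drift and dilution, and compute 100 × (plateau − baseline)/baseline. Ask which matches the reference in direction and magnitude. Pursue the aluminum state by a structural method such as cryo-EM.

This warning comes from the gastric pump, and the chemistry is unproven. Test your own system by adding each complete mixture to free dye and denatured labeled membranes while monitoring pH. Any response means interference. Do not subtract it, since bound and free dye may behave differently.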